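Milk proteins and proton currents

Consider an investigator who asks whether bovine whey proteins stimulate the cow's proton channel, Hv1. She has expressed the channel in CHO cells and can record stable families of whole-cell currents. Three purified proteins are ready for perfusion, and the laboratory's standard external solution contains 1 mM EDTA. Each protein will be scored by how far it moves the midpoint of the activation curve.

The screen should be run without EDTA. An external chelator can itself shift Hv1 activation, by roughly −40 mV for the human channel in HEK293T cells, and so conceal an activator. Because masking varies between preparations, first measure the midpoint in plain bath, protein, 1 mM chelator and both, at matched pH. Losing a response in chelator fits either metal removal or saturated gating. To distinguish metal removal from binding, test hits on a mutant that binds zinc poorly and on S3–S4 loop mutants, and confirm association by FRET.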